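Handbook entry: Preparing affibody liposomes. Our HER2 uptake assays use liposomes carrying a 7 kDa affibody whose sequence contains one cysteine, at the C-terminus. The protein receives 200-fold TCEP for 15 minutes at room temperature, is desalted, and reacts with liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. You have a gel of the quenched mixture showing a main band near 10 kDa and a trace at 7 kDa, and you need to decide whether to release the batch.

1. Count the cysteines, because this TCEP treatment can open a buried disulfide, as in a nanobody, and allow three lipids to attach. This affibody has one cysteine and therefore no internal disulfide.
2. Keep the usual reduction and lipid mixture, since no extra thiols can appear.
3. Accept the band as the intended product, because (10 − 7) / 3 gives one anchor.
4. Record conjugated / (conjugated + free) before dialysis, since removing free protein would inflate the efficiency.
5. Dialyze, confirm activity with the routine binding check, and release the batch.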